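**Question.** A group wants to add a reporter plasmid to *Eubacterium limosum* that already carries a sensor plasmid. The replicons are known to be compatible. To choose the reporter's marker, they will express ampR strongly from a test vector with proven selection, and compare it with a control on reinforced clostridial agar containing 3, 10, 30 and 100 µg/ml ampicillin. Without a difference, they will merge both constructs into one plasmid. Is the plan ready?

**Model answer.** Two plasmids raise the possibility of incompatibility, but these replicons are known to coexist.

The weakness is that one assay stands in for all possible uses of a gene. A marker's performance depends jointly on the drug, medium and dose, so failure in one assay leaves the others open.

Ampicillin agar happens to be where ampR fails in this host, for no established reason. It does protect in broth, to about 5 µg/ml, and on carbenicillin agar it separates marked from unmarked cells at about 15–25 µg/ml. The group would probably undertake a needless rebuild.

The plan is ready only once it tests the related drug and liquid culture before rejection. It also needs finer steps, as 10 and 30 µg/ml flank the expected window. Each drug should be titrated in each format at 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, since isolating colonies and maintaining cultures may need different conditions. Finally, the group should plate fresh reporter transformants of the sensor strain, starting at 20–25 µg/ml carbenicillin, beside a no-DNA control, and confirm that colonies contain both plasmids.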